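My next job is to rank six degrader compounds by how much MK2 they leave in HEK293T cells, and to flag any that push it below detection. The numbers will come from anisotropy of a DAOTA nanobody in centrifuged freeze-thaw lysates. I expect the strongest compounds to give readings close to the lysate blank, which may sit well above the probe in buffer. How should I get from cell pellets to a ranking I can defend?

First I'll give every lysate, with 5 mM MgCl2 present, 1.5 hours at 37 °C with UltraNuclease (2 µL per 10^7 cells), and only then spin. Spinning alone leaves high background in this system, and the whole step lowers it. Otherwise I could call measurable MK2 undetectable and tie compounds that really differ.

Because the incubation may do some of the work, I'll compare iced, enzyme-free warm and digested portions using an irrelevant DAOTA nanobody against buffer. After confirming MK2 survives, I'll rank against a limit from matched, treated, target-free lysate.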